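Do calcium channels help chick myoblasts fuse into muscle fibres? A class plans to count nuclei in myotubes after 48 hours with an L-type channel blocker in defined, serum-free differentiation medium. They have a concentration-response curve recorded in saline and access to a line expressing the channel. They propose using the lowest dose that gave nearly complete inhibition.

**1. Why might fusion continue even if it requires the current?**

The curve describes the drug in saline. In medium, much of its effect can disappear within minutes, and omitting serum is no guarantee against this. The myoblasts could retain enough current to fuse.

**2. How should the class select doses?**

They should make dilutions spanning their proposed dose to several tens of times more. Each is tested fresh in saline, after 15 minutes in warm differentiation medium, and after 48 hours in medium with myoblasts. On voltage-clamped cells, percentage inhibition equals 100 × (1 − current in drug solution / current in matching drug-free solution). The fusion series must reach a dose that inhibits strongly after 48 hours. They cannot borrow a correction factor, because the evidence comes from one drug in one medium. Their proposed dose may prove sufficient.

**3. How should they read the outcome?**

Normal fusion argues against a role for the current only where strong inhibition was confirmed in incubated medium. Reduced fusion should track that inhibition. At raised doses, it also needs specificity checks, including a second blocker and cell counts.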